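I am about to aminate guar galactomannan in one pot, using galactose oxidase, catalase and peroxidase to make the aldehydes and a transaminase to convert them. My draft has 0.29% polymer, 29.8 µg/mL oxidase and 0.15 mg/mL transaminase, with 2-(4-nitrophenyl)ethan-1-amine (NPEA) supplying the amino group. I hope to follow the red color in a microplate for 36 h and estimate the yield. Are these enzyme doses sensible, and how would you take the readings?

Cut the oxidase fivefold to about 6 µg/mL, reduce catalase and peroxidase in proportion, and incubate the plate upside down under one seal that stays on throughout.

Inverted shaking deposits NPEA's red precipitate on the seal in a transparent coat that you can read through. Stirring up the wells and fitting a fresh seal would throw that signal away. When galactomannan gels during the cascade, however, part of the color never reaches the film, probably because the gel traps it. At your polymer and transaminase loadings, the lower dose can remove roughly three quarters of the color left in the liquid while sacrificing less than a tenth of the product signal, though that may not hold for every transaminase. Going lower costs more product.

1. In a clear 96-well plate, combine polymer and enzymes with 10 mM NPEA and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5, at 200 µL per well.
2. Reserve wells for blanks lacking transaminase and for 0.1–1.0 mM pyruvate standards. Treat the standards identically and give them 24 h to finish reacting.
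3. Close the plate with Bio-Rad MSB-1001 clear film and shake it, seal downward, at 600 rpm and 37 °C.
4. Whenever a reading is due, right the plate, average nine positions per well at 440 nm through the attached film, and turn it over again.
5. Convert blank-corrected values using the standards' endpoints. The response is close to linear across their range, so report only values within it. A different film or volume needs its own calibration.

Nobody has yet established how accurate this readout is for low polysaccharide yields. Run your 36 h course at about 6 µg/mL oxidase, and set aside parallel reactions for direct product analysis if the yield is low.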